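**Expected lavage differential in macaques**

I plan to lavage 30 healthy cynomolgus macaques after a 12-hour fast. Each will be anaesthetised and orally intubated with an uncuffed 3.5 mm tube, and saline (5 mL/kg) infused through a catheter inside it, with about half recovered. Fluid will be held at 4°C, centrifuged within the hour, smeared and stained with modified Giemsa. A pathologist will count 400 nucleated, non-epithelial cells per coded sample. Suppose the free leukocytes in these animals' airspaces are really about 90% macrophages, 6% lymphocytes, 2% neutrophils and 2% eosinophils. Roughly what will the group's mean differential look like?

The lavage differential was developed largely on human samples, using staining criteria borrowed from blood films. It relies on the fluid coming from the lower airways, on cells surviving preparation, and on each cell type being recognisable. Macaques meet the last two conditions well. Their macrophages, lymphocytes and granulocytes resemble the human cells under Giemsa, eosinophils have distinguishable granules, and an hour at 4°C preserves morphology.

The origin of the fluid deserves more thought, since macaques have cheek pouches and an uncuffed tube does not seal the trachea. Intubation could carry down squamous cells, bacteria and oral neutrophils. However, fasting reduces food debris, the catheter is shielded by the tube, and neither squamous cells nor bacteria enter the count. Bacteria also cannot recruit appreciable numbers of neutrophils during a procedure lasting minutes. That leaves the oral leukocytes themselves. As a rough estimate, a 4 kg animal returns 10 mL containing one to a few million cells, so raising neutrophils from 2% to 5% would take at least 30,000 extra cells. This would probably require a frank droplet of saliva or more, well beyond the trace expected on a shielded catheter. An occasional sample might be affected, and would show conspicuous squames, but the mean of 30 would barely move.

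A catheter that is not wedged may also sample proportionally more of the bronchi, where neutrophils are commoner. However, 5 mL/kg is enough to reach alveoli, and healthy airways hold few neutrophils, so any shift should be only a point or two.

The group mean should therefore be close to 90% macrophages, 6% lymphocytes, 2% neutrophils and 2% eosinophils. Individual animals will scatter around these values, especially for the rare types, each represented by only about eight cells per count.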